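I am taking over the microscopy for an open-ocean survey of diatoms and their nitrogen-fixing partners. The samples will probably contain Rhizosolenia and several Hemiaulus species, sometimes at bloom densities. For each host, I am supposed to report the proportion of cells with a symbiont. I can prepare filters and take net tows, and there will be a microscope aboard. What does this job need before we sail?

Most people would start by counting orange trichomes on filters. That works for the orange Richelia of Rhizosolenia and Hemiaulus membranaceus, but success there cannot vouch for a zero in another host. In bloom-forming Hemiaulus, the symbiont can fluoresce red and be invisible on filters, leaving an almost fully occupied population looking empty. The evidence is informal and comes from North Pacific H. hauckii under 480 nm excitation, so I shouldn't presume that ours will match.

I need slides, needles and optics that pass red emission. Whenever known hosts look empty, I'll split a fresh sample and score 30–50 cells from several chains on the filter, as many intact on glass, and as many slightly crushed. Glass alone usually isn't enough to expose the red form. I'll tease the crushed contents apart and search under transmitted light and epifluorescence for trichomes with heterocysts, whatever their colour. This must happen aboard, while I have live cells.

Where crushing adds nothing, I'll keep the filter results. Where it uncovers missed symbionts, I'll take my proportions from crushed cells.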